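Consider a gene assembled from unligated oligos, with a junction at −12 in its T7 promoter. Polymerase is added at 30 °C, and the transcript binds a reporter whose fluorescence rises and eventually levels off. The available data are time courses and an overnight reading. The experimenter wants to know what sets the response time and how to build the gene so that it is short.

Steady transcription at rate r produces r × (t − lag) of RNA. With rapid one-to-one binding, reporter at concentration C is half occupied at lag + C/(2r). The plateau depends only on C, so overnight readings conceal r.

The nicked strand sets r. A template nick leaves it near the intact value, while a non-template nick roughly halves it, doubling the second term. For speed, therefore, keep the non-template strand continuous and split the template at −12. Reverse this only for deliberate slowing. The ratio is loosely established, so time both layouts with the same transcript.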